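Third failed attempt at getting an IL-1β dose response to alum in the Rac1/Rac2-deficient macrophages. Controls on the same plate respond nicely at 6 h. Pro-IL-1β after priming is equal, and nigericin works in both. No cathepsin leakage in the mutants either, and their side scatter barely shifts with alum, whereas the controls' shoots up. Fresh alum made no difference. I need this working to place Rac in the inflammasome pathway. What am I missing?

Your mutants most likely aren't phagocytosing the alum, so those three failures are probably your result. Rac drives engulfment, and the flat side scatter and absent cathepsin leakage both fit particles never reaching lysosomes. Normal priming and nigericin responses place the defect upstream of NLRP3.

Confirm this by imaging uptake at 1, 3 and 6 h, using lumogallion-labelled alum or confocal reflection with a membrane stain. Take z-stacks to separate bound from internalised particles. Include control cells given about 2 µM cytochalasin D after priming, 30 minutes before alum, which should mimic the mutant.

Then bypass uptake with 0.5 to 1 mM LLOMe for 1 to 3 h in primed cells, measuring cathepsin leakage, IL-1β and LDH. Add MCC950 to parallel wells to check NLRP3 dependence. If LLOMe works equally in both genotypes, Rac is dispensable from lysosomal rupture onward. If the mutants leak but release no IL-1β, Rac may have a second role downstream.

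Should alum turn out to be inside the mutants, look at phagosome maturation and Rac-dependent NOX2 activity. Otherwise, skip the fourth dose response and test silica to see whether the defect extends to other particles.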